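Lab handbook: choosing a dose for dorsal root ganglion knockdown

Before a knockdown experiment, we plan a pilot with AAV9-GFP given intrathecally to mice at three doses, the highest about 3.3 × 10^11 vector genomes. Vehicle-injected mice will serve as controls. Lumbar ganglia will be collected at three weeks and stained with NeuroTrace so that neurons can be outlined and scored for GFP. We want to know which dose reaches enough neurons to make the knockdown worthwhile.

1. **Reserve sections for histology from every group.** Around our top dose, some mouse ganglion neurons are replaced by nodules of satellite glia. A transduction percentage says nothing about those missing cells.

2. **Keep GFP below saturation when imaging.** Saturated signal hides the nuclei needed to decide which cells to count.

3. **Outline on NeuroTrace as usual.** Record the number of outlined neurons, N, and the number of those that are green, G. Treat 100 × G/N as a possible underestimate wherever expression is strong.

4. **Search outside the outlines in the highest-expressing ganglia.** This is the essential counting check. After high intrathecal doses, some intensely green neurons have no Nissl stain, so they vanish from both G and N. Nothing measured within the outlines will expose this. Count the GFP-positive, NeuroTrace-negative neurons with visible nuclei, and call that number X.

5. **Compare 100 × G/N with 100 × (G + X)/(N + X).** Ask whether the difference would change the dose you pick. If it would not, Nissl-only counting is adequate for the neurons that remain.

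6. **If the choice would change, first try the search on all samples.** Tabulate both percentages for each dose. The correction is unvalidated, and it could bias the figures upward because only green cells are recovered.

7. **Score damage separately and blind.** Examine hematoxylin and eosin sections for mononuclear infiltrates and for nodules in place of neurons. Include the lower doses. Whether much lower doses cause stain loss or lesions is not established, so they cannot be assumed safe.

8. **Label the results accurately.** For any group with lesions, write "percentage of surviving neurons," since no fluorescence channel recovers lost cells.

9. **Make the choice from both readouts.** High coverage can coexist with neuron loss, which would confuse a knockdown phenotype. Put the lesion scores beside the percentages, and select the dose with both in view.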